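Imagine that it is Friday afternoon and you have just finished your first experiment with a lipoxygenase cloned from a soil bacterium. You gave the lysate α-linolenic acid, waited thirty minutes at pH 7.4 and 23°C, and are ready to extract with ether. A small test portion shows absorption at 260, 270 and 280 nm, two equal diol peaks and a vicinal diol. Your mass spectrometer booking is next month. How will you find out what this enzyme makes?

Those signals should make you think of a leukotriene A-type epoxide. You may remember that leukotriene A4 disappears from buffer in seconds, conclude that yours is gone too, and reach for methanol. But some of the 15,16-epoxytriene apparently lasts through the whole incubation and the ether extraction. While you wait, methanol slowly attacks the far end of its triene. You return to a 1:1 pair of 9-methoxy-16-hydroxy compounds, having run a trapping experiment by accident.

So first, extract with minimal acid, remove the water and evaporate without heat. Analyze whatever you can today.

Second, and this matters most, put the rest in about 1 mL of dry acetonitrile. Use amber glass, a PTFE-lined cap and argon, and store it at −80°C. Set aside a little in methanol for comparison.

Third, keep methanol contact short when you reduce and esterify. Be wary of acidic aqueous eluents, which may also open the ring.

Fourth, run the reduced methyl esters on silica with 0.7% isopropanol in hexane at 210 nm, then 5% at 270 nm. Expect the 13-hydroxide first, followed by any epoxy alcohol, the methoxy pair, the 15,16-diol and the 9,16-diols.

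Fifth, take the trimethylsilyl ethers to GC/MS before and after hydrogenation, because adducts and diols share a chromophore. Adducts weigh 324 as free acids and 410 as silylated esters, while diols weigh 310 and 468. After hydrogenation, look for the predicted C9 fragments, m/z 201 for adducts and 259 for 9,16-diols.

Finally, compare your vials. A pair growing only in methanol indicates surviving epoxide. Call those compounds artifacts, but count them with the hydrolysis diols. The 9,16-diols alone cannot prove an epoxide, since double dioxygenation also supplies them.

All this rests on products from one enzyme. We know neither the half-life nor the freezer reaction rate, and acetonitrile storage is untested, so check your stored sample against today's.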